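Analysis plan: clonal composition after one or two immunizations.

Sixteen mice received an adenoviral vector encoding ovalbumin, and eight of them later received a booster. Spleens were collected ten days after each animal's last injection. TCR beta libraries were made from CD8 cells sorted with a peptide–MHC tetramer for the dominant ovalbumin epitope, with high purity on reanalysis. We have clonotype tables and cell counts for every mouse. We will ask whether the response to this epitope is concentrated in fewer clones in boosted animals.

A hasty report might dismiss any narrowing as a reaction to the adenovirus, and so discard a valid finding. That concern belongs to unsorted repertoires, where expansions against the vector preparation can reduce diversity about as much as the complete vaccine does, and attribution requires sequenced empty-vector controls. Our libraries come from tetramer-sorted cells. Clones recognizing the vector were largely removed before sequencing, so we will compare the two groups directly.

1. We will check that cell inputs are comparable and downsample libraries to equal depth, because smaller samples miss rare clones.

2. For each mouse, we will calculate D = exp(−Σ p ln p), where p is each clonotype's frequency.

3. We will estimate the difference in mean log10 D between boosted and primed animals, with a confidence interval, treating each mouse as one observation.

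Lower diversity in boosted mice will be read as a more concentrated response to this epitope. The conclusion will not extend to other epitopes or the whole repertoire. No additional group is needed.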